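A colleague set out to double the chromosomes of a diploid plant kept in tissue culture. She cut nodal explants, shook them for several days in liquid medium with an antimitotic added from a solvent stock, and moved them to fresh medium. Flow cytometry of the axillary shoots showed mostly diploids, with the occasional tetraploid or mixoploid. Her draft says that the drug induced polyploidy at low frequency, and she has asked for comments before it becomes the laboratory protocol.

The draft should say that polyploids were recovered after treatment and that the drug's contribution is unknown. It assumes that axillary shoots from diploid stock stay diploid unless drugged, but explants shaken with solvent alone can also give tetraploids and mixoploids. A yield of a few percent could be entirely background. The evidence for this is limited, and stress is only an untested explanation, so she must measure the rate in her own material.

The essential change is to repeat the work with a concurrent drug-free group for each genotype, given the same solvent, shaking, exposure time and subculturing. She should also check untreated stock shoots, in case they are already mixoploid.

That control needs as many explants as each treatment. If none of n shoots is polyploid, the background could still be roughly 3/n at 95% confidence. It takes about 60 clean shoots to exclude 5%, with extra explants started to cover deaths.

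Controls must go through the cytometer exactly as treated shoots do, because survival says nothing about doubling. She should take one shoot from each surviving explant and keep separate totals for tetraploids, mixoploids and octoploids.

Next she should express tetraploid yield per starting explant and per survivor, subtract the control yield from the treated yield, and give a confidence interval for the difference. Fisher's exact test suits the small counts. Deaths need the same comparison, as losses in shaken cultures can be large and irregular without any drug.

Including several concentrations will help. Yield that climbs with dose supports drug action, and a flat response far above the control may reflect saturation.

For a better protocol, she could pilot ten weeks on solid medium with 5 µM trifluralin, which avoids shaking and needs only about 0.04% solvent. These settings may not transfer to her plant, so she should adopt whichever treatment most exceeds its own control. Any stable tetraploids she already has remain useful, whatever produced them.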